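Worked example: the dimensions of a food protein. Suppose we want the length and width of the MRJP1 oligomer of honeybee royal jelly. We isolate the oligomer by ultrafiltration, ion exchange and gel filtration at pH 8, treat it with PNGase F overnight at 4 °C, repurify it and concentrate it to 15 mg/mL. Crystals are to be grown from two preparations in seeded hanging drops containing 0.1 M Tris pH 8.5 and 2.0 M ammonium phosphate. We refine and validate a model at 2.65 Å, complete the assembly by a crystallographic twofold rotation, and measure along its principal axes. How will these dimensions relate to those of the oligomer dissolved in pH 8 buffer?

We can read solution dimensions from a crystal when the particle is compact, fairly rigid and keeps the same assembly in both settings. So let us ask whether the MRJP1 oligomer qualifies.

First, we have its sensitivity to pH. In acidic royal jelly, MRJP1 oligomers, which also contain the small protein apisimin, build into filaments. But we purify at pH 8, crystallise near pH 8.5 and compare with pH 8 buffer, all on the side where discrete oligomers prevail. The concentrated phosphate and lattice contacts could shift subunits slightly, but a substantial change in length would need a major rearrangement, which we have little reason to expect in a complex that survives several purification steps.

Next, we generate part of the particle by symmetry. That is routine when a molecular twofold coincides with a crystal axis. We could choose a packing contact by mistake, but the buried interface and agreement with the solution mass should distinguish the two.

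Finally, we have trimmed the glycans, and our model will omit disordered residues. Those contribute to the outer envelope in solution, perhaps adding roughly a nanometre or two locally, without much altering the folded core.

We should therefore expect the crystal length and width to be good approximations to those of the protein core at pH 8, probably within several per cent as a rough estimate. The hydrated, glycosylated oligomer will appear somewhat larger by hydrodynamic methods. We report the numbers as dimensions of the deglycosylated oligomer, with small-angle X-ray scattering available if we need a direct solution comparison.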